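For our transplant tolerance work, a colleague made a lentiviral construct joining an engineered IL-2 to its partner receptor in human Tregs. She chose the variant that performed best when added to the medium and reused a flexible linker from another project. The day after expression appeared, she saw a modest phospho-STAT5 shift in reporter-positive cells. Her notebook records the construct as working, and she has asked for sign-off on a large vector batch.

The telling detail is that the ligand earned its place as a soluble protein. Permanent attachment to the receptor can invert that ranking, leaving the favorite close to starvation levels while an attenuated variant sustains the cells. Her single shift offers little reassurance, since a construct can pass that test and still fail to support survival.

I would hold the batch. She should add intermediate and very weak selective variants and try each on several linkers of adequate reach, including CD25-derived ones. Her borrowed linker might favor one ligand and disable another.

The deciding experiment is five days without cytokine, with fed and starved cultures for reference. For every combination, she should divide the final reporter-positive fraction by its day-one value, then corroborate any gain with Bcl-2 and division tracking. Phospho-STAT5 at first expression and near day three will show whether signaling lasts, and whether untransduced neighbors respond.

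The inversion rests on limited mouse evidence, so only her own screen can identify the best human construct. Sign-off should also require preserved responses to native gamma-chain cytokines and a plan for Treg-restricted expression.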